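"Fragile" is easily misread as "undetectable". Ubiquitin's bond to cysteine breaks readily, yet with abundant material and no reducing agent, enough survives boiling and digestion for mass spectrometry to identify the site. Whenever detection needs only a little, a large starting supply can absorb heavy losses.

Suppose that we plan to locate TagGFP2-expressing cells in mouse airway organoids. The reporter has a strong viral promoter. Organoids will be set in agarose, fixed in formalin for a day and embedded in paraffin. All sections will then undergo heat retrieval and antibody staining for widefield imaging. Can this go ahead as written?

The plan treats a damaged signal as a vanished one, overlooking how much there is to start with.

| Part | Ubiquitin | Organoids |
|---|---|---|
| Supply | Abundant conjugate | Abundant reporter |
| Damage | Boiling, digestion | Formalin, solvents, wax |
| Enough to detect | Some intact peptide | Probably some fluorescent protein |
| Cost of assuming loss | A site never sought | Two days of possibly needless staining |

Amend it to look first. Strongly expressed TagGFP2 can remain visible in paraffin-embedded mouse lung. For organoids that is only a suspicion, especially as labs get differing results. Dewax and rehydrate a known positive, mount with DAPI without retrieval, and image it beside reporter-negative organoids. Immunostain the adjacent section. If the distributions match, use direct imaging, reserving antibodies for dim or blank samples.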